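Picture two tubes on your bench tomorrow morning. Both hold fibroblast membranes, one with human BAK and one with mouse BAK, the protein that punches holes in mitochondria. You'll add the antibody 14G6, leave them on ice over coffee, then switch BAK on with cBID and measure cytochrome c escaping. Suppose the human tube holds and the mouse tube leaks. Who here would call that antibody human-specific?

Put your hands down, because in these membranes 14G6 does block mouse BAK efficiently. It needs to bind at 30 °C, while human BAK lets you get away with ice. Your positive control could never have told you that.

Try the usual cold amounts first, 0.1 mg/mL for half an hour. Warm your no-antibody and no-cBID controls too, so you can see what temperature does alone. And remember the order: add antibody to the mouse membranes, incubate at 30 °C, and only then add cBID.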